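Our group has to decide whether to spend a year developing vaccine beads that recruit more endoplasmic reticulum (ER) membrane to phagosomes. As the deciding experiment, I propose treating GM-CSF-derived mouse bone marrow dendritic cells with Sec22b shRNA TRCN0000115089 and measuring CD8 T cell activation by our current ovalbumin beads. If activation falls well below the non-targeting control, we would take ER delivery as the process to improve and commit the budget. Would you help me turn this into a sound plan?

A fall in activation would not be enough to justify that commitment. In your cells, this shRNA also leaves very little peripheral staining for insulin-regulated aminopeptidase (IRAP) and syntaxin 6, which identify storage endosomes. Dendritic cells without IRAP have faster-maturing phagosomes, destroy antigen sooner and cross-present badly, even though they receive ER proteins normally. You could get the result you hope for and still choose the wrong process to improve.

1. Split each knockdown and non-targeting culture between the T cell assay and microscopy, so that both describe the same preparation.
2. Label the microscopy samples for Sec22b plus IRAP and for Sec22b plus syntaxin 6. Do not substitute TAP or LAMP, as both stay normal while these markers fade.
3. Collect confocal images without saturation, leaving laser power, gain and all other settings unchanged between groups.
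4. Quantify Sec22b and peripheral marker staining in each cell, and make one scatter plot for each marker against Sec22b.
5. Compare the best-depleted cells with the controls. The expected result is that both markers weaken as Sec22b declines, which flags the confound. If both are preserved, the usual reading becomes reasonable as far as this issue goes.
6. Consider adding shRNA-resistant Sec22b as a specificity control. Restored activation would tie the defect to Sec22b without telling you which trafficking route mattered.
7. Record any reduction in T cell activation as an effect of the knockdown, and put the scatter plots beside it in the proposal.

Marker loss would not rule out your idea, because the share of the defect due to IRAP, if there is one, hasn't been established in knockdown cells. It would mean that this experiment cannot choose between the routes. In that case, make the year's funding conditional on separate evidence that ER delivery supports cross-presentation of your beads.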